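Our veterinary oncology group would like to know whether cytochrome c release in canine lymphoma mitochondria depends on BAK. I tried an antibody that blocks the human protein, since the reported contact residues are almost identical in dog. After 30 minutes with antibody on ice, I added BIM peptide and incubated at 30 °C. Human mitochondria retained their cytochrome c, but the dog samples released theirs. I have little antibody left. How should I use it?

Most people would first raise the dose, but that spends your stock while leaving the binding step cold. Similar contact residues do not guarantee similar binding speed, possibly because a nearby loop has to shift first. If dog BAK is still unbound when BIM arrives, it can change shape, lose the epitope and open the membrane for good.

Use your remaining antibody to test warming before activation. Set up 50 µL samples from each species with 5 µg of antibody. Hold one set at 30 °C and one on ice for 30 minutes, then add BIM and assay as before, including your antibody-free comparison. Carry warmed tubes without BIM, with and without antibody, to confirm that the mitochondria stay intact.

Save a little of each pre-incubation for a native gel, where better protection should come with more shifted BAK. If the block is incomplete, extend the warm step until the shift stops growing, and increase the dose only then. This approach rests on one antibody's behavior with human and mouse BAK, so success in dog is not assured.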